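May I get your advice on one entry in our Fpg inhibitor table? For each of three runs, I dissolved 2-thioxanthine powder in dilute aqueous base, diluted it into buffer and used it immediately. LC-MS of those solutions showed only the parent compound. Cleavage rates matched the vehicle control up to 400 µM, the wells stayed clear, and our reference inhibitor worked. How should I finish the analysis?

Apparent Fpg inhibition by 2-thioxanthine comes from its disulfide, which can build up in DMSO stocks and oxidise the zinc finger. Your solutions were fresh, aqueous and contained only parent compound, so that species is absent and the flat response is expected. You have no need for zinc release assays or extra reductant controls.

Normalise each rate to its vehicle control and give the mean and spread across runs. Do not fit an IC50 to a flat line. Enter "no inhibition up to 400 µM" and state how you prepared the solutions.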